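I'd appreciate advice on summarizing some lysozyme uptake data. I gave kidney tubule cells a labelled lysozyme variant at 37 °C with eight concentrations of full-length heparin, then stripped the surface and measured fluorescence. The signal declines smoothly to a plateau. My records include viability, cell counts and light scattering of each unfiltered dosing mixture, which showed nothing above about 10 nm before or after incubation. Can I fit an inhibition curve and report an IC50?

Yes, use the standard fit. Heparin can raise uptake when long chains gather excess protein into large aggregates, which warm cells appear to endocytose. Your unfiltered mixtures contained no such particles at any dose, so that concern does not apply.

Subtract background, normalize to protein alone and fit a four-parameter logistic curve against log heparin concentration. Inspect the residuals, then report the IC50 with its confidence interval, the protein concentration and the heparin's chain mass. You can describe the decline as ordinary competition.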